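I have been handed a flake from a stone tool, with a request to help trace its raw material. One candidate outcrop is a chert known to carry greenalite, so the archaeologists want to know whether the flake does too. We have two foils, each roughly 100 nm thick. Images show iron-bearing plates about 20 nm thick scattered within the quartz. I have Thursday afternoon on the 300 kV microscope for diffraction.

Quartz turns amorphous under this beam faster than greenalite does, and I can use that. My instinct with scarce material is to minimize exposure, but then quartz would swamp every pattern. Even a nanobeam would cross it, giving double-diffraction spots that subtracting quartz cannot remove.

The change is permanent, so I will photograph the textures and calibrate on fresh quartz first. I have no established dose to aim for, which means sacrificing one plate as a test. If it fades as fast as its host, I will fall back on low-dose nanobeam patterns from plates spanning the foil.

Otherwise, I will take a reference pattern, then bathe each plate and its whole selected area in a moderately spread beam. My cue to stop is a diffuse 4 Å ring replacing the quartz spots, with the plate's reflections still sharp and unmoved.

Then I can tilt edge-on and record. A 7.2 Å repeat could belong to several layer silicates, so I will report greenalite only if the superlattice near 23 Å accompanies it.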